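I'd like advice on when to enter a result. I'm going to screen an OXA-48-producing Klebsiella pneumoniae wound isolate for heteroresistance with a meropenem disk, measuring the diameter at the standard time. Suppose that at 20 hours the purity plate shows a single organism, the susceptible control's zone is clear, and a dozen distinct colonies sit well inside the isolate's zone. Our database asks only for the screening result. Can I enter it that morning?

Yes, you can. Holding an OXA-48 producer to 40 hours matters when its overnight zone is clear, because colonies may not have become visible yet. Yours would already be obvious, and from a pure culture, so another day would not change the screening result.

A claim of true heteroresistance would still need species confirmation and a prompt comparison of the colonies' minimum inhibitory concentrations with the parent's, but your database isn't asking for that. Report routine susceptibility as usual and enter the isolate as screen-positive that morning, without reincubating.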